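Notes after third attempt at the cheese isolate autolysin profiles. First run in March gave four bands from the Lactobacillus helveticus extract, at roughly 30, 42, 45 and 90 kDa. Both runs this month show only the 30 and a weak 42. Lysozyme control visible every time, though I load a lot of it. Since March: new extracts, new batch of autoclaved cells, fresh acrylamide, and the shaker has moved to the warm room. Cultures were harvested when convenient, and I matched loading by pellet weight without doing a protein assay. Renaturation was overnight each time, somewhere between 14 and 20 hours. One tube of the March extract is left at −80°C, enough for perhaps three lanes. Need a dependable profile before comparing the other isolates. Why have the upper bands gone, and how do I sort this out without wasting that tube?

My best bet is the extracts. Autolysin profiles change with growth phase, pellet weight doesn't guarantee equal protein, and proteolysis could remove the larger enzymes. Next come warmer renaturation, if the gels use that shaker, and the new substrate cells. Heavy lysozyme would hide either problem. The acrylamide and 14 to 20 hour spread are unlikely culprits.

Before touching the March tube, I'll harvest at mid-exponential, late exponential and early stationary phase, record ODs, and extract promptly with protease inhibitors. I'll load about 20 µg by a detergent-compatible assay, include a lysozyme dilution series, and renature duplicate gel halves for 16 hours at the old and new temperatures.

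If the bands stay missing, I'll thaw the March tube once, split it into three, and run one lane beside fresh extract at the old temperature.

- If only March shows four bands, it's the extracts, so I'll retrace March's culture and extraction conditions.
- If March loses them too, I'll remake the substrate from exponential cells, at 0.2%, and use a second aliquot. Continued failure could mean storage damage.

I'll also check a Coomassie lane, because the abundant S-layer protein runs near 45 kDa and could mimic clearing. Once three independent cultures agree, I'll freeze one large substrate batch and single-use reference extracts for every isolate gel.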